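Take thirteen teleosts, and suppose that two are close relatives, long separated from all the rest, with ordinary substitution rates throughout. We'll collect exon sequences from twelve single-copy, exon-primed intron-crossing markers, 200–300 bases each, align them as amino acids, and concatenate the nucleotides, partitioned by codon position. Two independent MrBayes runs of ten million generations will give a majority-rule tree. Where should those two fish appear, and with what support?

I start with how much signal there is. Twelve markers give about 2,400 to 3,600 aligned bases. Two close relatives long separated from everything else share a long stem branch, with only short branches of their own. If, as a rough illustration, just 2% of sites changed along that stem, I would have some fifty to seventy changes uniting them, with little time for either fish to lose them.

Could the grouping depend on my choosing Bayesian inference? Methods tend to disagree where internal branches are short or where long, fast-evolving branches attract each other, and posterior probabilities can be overconfident there. Here the relevant internal branch is long and rates are ordinary. To break the pair, another fish would have to match one member at enough sites to outweigh all that shared history. I would expect likelihood, parsimony and distance methods to recover the same pair, even if they disagree about deeper nodes.

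I also wonder whether concatenation could hide conflicting gene histories. However, a long stem gives ancestral lineages ample time to coalesce, and single-copy markers limit confusion between paralogues. One aberrant locus would be unlikely to overturn the other eleven.

I therefore expect the two fish to appear as each other's closest relatives, on short terminal branches at the end of a long stem, with a posterior probability at or very near 1.00 in both runs. Where that pair attaches among the other eleven cannot be predicted from these facts and may be less well supported.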